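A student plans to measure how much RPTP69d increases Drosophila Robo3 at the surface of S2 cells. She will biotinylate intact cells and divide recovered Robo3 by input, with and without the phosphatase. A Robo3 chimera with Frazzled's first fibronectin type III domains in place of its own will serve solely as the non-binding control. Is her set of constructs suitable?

**When does this chimera mislead?**

It misleads when treated as uncleavable Robo3. In culture its cleavage pattern stays the same while detectable RPTP69d binding disappears, so its phenotypes can be wrongly put down to blocked shedding.

**Does that affect her experiment?**

No. She wants it only as a receptor that fails to bind RPTP69d, and nothing in her comparison requires it to resist cleavage.

**How should she proceed?**

She should expect RPTP69d to raise the surface fraction of wild type but not of the chimera, and run the assay as designed.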